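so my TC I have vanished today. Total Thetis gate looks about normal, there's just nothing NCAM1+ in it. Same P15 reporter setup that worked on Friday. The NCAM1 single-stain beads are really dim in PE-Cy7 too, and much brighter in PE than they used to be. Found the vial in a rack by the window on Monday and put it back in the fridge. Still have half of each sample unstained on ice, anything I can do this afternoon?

Yes, stain the remaining halves with a different vial of NCAM1. Light has almost certainly degraded your PE-Cy7, which is why the beads lost Cy7 signal and gained PE. Your TC I are very likely still sitting in the Thetis gate.

1. Borrow an anti-mouse NCAM1, ideally the same clone in PE-Cy7. Any bright color that's free in your panel will do, as will biotin plus streptavidin if your dump doesn't use biotin. Check the species, since most human CD56 antibodies won't recognize mouse.

2. Test it on beads before committing cells. A good PE-Cy7 vial should look much like Friday's control. If it's also dim, run the cytometer QC beads and check the filter.

3. Keep the cells on ice in buffer with serum and make a fresh cocktail, including viability dye. Don't top up the old mix, because the damaged antibody will compete for binding and still spill into PE.

4. Record a new single stain and redo the compensation or unmixing, since tandems vary between vials. Stain and run one sample first, with an NCAM1 FMO from pooled leftovers if you can spare them, then do the rest and acquire each tube completely.

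If you can't find a replacement and PE is free, read the old antibody in PE, as it probably still binds. You can check this right now by looking for a PE+ population within the Thetis gate in today's files, provided that channel was recorded. If PE is occupied, move or drop that marker for the restain, and distrust its values from the first run. Treat TC I counts obtained this way as provisional.

If a good vial can arrive tomorrow, holding the cells unstained in complete medium at 4°C is a last resort, though losses will make the counts hard to compare with Friday's. Afterward, discard the window vial and check any other runs that have used it since Friday.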